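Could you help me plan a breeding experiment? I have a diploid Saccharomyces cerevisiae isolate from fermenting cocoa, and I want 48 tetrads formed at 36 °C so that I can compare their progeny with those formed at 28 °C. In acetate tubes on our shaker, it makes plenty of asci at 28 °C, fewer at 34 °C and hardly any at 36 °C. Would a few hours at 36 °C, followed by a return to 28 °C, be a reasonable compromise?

Try solid sporulation medium at a constant 36 °C first. The highest temperature at which yeast sporulates depends on how it is cultured, and moving from liquid to agar can turn near failure into sporulation of most cells. With a short pulse, much of meiosis could take place in the cool.

1. Start at least three separate colonies in 5 mL YPD each, and grow them overnight at 30 °C. You can skip acetate pregrowth.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL portions on plates made with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Hold one plate from each culture at 36 °C and another at 28 °C for ten days. The controls belong on plates so that only temperature differs. For this first run, include your usual tubes at 36 °C as well.
5. With a bent pipette tip, scrape a quarter of each lawn into 1 mL water. Score within three days of ending incubation.
6. Count at least 200 cells twice. Efficiency is asci divided by the total of asci and unsporulated cells. Keep a separate tally of four-spored asci, as heat can leave many with only one or two spores.
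7. Divide 48 by the tetrad fraction to estimate your search. If one cell in five were a tetrad, you would screen about 240 cells.
8. Dissect about 24 tetrads per temperature to check viability before collecting the rest. This tells you nothing about incomplete asci.

Direct evidence for the plate advantage comes from very few strains, and many backgrounds fail in this much heat either way. Choose whichever procedure gives your isolate more tetrads, and lower the temperature only if neither gives enough.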